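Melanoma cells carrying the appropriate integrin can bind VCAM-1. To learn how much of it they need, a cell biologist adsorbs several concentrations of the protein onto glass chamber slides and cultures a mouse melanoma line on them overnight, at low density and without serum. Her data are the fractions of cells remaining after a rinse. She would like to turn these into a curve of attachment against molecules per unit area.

Passivate the glass with polyethylene glycol (PEG), for the following reason. Suppose a cell holds through VCAM-1 with probability p, and independently through the background with probability b. The attached fraction is

A = b + (1 − b)p.

Even sparse, serum-free overnight cultures can have a large b, apparently because cells lay down their own proteins. As b approaches one, A stops responding to p, and subtracting the blank leaves mostly noise. PEG drives b toward zero, leaving A ≈ p.

Next, the dose must be countable. A hexagonal lattice of spacing d allots each site an area of (√3/2)d². Assuming one molecule per site, density is 1.155 × 10⁶/d² per µm², with d in nanometers. Therefore use 5 nm gold dots, 30 to 140 nm apart, with PEG-silane between them. Orient VCAM-1 through a membrane-proximal His tag bound to nickel-loaded thiol-nitrilotriacetic acid, and plot A against density.

Reports of masking are inconsistent, so measure b yourself on bare glass, and verify that PEG alone stays empty overnight.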